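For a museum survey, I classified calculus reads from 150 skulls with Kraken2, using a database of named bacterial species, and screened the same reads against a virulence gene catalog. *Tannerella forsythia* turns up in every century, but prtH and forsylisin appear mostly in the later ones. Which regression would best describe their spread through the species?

Regressing gene presence on date assumes that the classifier's label means one species. However, *Candidatus* Tannerella abscondita, frequent in old calculus and lacking both genes, gets labeled *T. forsythia* when databases omit it. A shift between the species then resembles genes spreading.

Assemble and bin each skull's reads first. Cluster the good bins with ancient and modern *Tannerella* genomes at 95% average nucleotide identity, checking the clusters against a phylogeny. Reassign reads against every cluster, flagging mixtures and keeping unassembled samples provisional. Then fit your regression within confirmed *T. forsythia*.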